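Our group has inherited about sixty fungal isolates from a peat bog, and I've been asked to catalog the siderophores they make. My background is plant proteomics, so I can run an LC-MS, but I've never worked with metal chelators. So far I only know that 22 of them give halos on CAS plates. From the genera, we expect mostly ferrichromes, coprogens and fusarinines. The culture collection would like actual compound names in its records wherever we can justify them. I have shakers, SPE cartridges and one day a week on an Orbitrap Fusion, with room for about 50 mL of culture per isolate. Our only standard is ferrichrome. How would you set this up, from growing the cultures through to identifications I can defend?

I'd screen the 22 positives by LC-MS, then buy standards for recurring hits.

- Grow 50 mL in low-iron defined medium in acid-washed flasks, sampling at 7, 14 and 21 days. Include medium blanks.
- Add ferric chloride to filtered supernatant (about 0.5 mM), keeping some iron-free. Centrifuge, load onto HLB or C18, wash with water and elute with methanol. Extract mycelium too, since ferrichromes often stay inside.
- Run C18 with 5 to 50% acetonitrile in 0.1% formic acid and data-dependent MS/MS. Work promptly, as fusarinines hydrolyze, and check recovery with ferrichrome.
- Find iron-54 partners 1.995 Da lower at about 6%, then group spectra in GNPS.

Record names as confirmed only after co-elution with standards or NMR, and spectral matches as putative. Ferrirubin and ferrirhodin fragment alike, so compare their iron-free forms (m/z 958.47) at high resolution. Strong hydroxyornithine loss (130.074 Da, not 130.063) indicates ferrirubin, while mainly acyl losses (112.052 Da) indicate ferrirhodin. This is untested for coprogens and fusarinines, so list their possible isomers until resolved.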